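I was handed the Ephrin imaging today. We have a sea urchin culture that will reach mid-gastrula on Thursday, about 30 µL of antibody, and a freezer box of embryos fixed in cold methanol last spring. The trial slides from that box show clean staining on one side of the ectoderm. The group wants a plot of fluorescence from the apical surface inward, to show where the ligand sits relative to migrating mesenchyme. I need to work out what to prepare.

A quick plot from the freezer stock would put Ephrin in the cell bodies and cut its reach short by as much as 15 µm. Most of the signal belongs on cytonemes, basal actin-containing projections just 0.1–0.2 µm wide, and methanol does not preserve them. Nor does formaldehyde in seawater or PBS. The clean trial slides are no reassurance, since the ectoderm stains either way.

I therefore need Thursday's live embryos and PEM fixative, which probably protects the projections by removing calcium and steadying the cytoskeleton while it crosslinks.

First, I'll make fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. I'll concentrate the embryos and draw off all the seawater I can, because its roughly 10 mm calcium would tie up the EGTA. Then I'll add at least 20 volumes of fixative and let them settle for 20 minutes at room temperature. Gentle PBS washes, blocking and staining follow.

PEM and the timing are known to work here, but the amounts and temperature are just customary. Before touching our antibody, I'll use phalloidin on spares to compare PEM, with and without 0.2% Triton X-100, against seawater formaldehyde. I want long basal threads and an intact blastocoel. A handsome outline under DIC won't tell me the threads survived.

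For the plot, I'll take confocal sections through the ectoderm in profile, find the basal surface by DIC, and continue at least 15 µm inward. Ephrin-positive threads should contain actin, while ventral cytonemes should be Ephrin-negative. Live embryos expressing Lifeact-GFP can confirm that the threads predate fixation.

Any mesenchyme marker needs checking in PEM, and I won't compare the new intensities with the methanol ones. My caption will describe location only, since none of this tests whether signaling depends on cytonemes.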